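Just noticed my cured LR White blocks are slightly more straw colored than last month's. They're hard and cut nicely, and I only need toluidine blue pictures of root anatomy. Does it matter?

No, it doesn't matter. LR White normally cures anywhere from almost colorless to pale yellow, and blocks that are hard and cut nicely have passed the test that counts. The tint will be invisible in a section a micrometer thick and won't affect the anatomy.

The extra color usually comes from a slightly warmer or longer cure, or from an older bottle or different batch of resin. There is no need to re-embed anything or change your protocol, and you can use pictures from both months in the same figure.

For the pictures, your usual staining routine should work unchanged. If you haven't settled on one, this is a good starting point:

- Cut sections at about 1 µm, or nearer 2 µm if you want stronger wall contrast at low magnification.
- Float them on a drop of water on a coated slide and dry them thoroughly at about 60 °C, so that they flatten and stay attached during rinsing.
- Stain with filtered 0.05 to 0.1% toluidine blue for 30 to 60 seconds on the warm plate. Making it up in 1% borax gives strong general contrast, while a buffer near pH 4.4 better separates blue-green lignified walls from purple primary walls.
- Rinse with water and air dry. Avoid an alcohol series, which pulls out the dye and can wrinkle LR White sections.
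- Mount the fully dry sections in DPX or a similar medium and photograph them within a few days, as the stain can fade in storage.

When you take the pictures, set the white balance on an empty part of the slide and keep the illumination the same between sessions. That, along with consistent section thickness and staining time, is what will make the two batches match.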